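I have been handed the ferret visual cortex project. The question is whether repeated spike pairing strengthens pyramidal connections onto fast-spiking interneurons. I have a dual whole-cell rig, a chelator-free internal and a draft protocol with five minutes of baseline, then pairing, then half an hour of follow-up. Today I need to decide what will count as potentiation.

Normally I would divide late EPSPs by baseline, but that credits pairing with any growth caused by recording. In rat layer 5A, presynaptic dialysis alone apparently raises release, nearly doubling responses in 20–30 minutes with fewer failures and lower paired-pulse ratios. Omitting chelator is no protection.

Layer 2/3 doesn't drift, so I cannot predict ferret. I'll record 50 minutes without pairing. If responses grow, I'll replace just the pyramidal cell in some pairs and just the interneuron in others. Whichever newcomer restarts growth sets my clock, and pairing must wait until its plateau.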